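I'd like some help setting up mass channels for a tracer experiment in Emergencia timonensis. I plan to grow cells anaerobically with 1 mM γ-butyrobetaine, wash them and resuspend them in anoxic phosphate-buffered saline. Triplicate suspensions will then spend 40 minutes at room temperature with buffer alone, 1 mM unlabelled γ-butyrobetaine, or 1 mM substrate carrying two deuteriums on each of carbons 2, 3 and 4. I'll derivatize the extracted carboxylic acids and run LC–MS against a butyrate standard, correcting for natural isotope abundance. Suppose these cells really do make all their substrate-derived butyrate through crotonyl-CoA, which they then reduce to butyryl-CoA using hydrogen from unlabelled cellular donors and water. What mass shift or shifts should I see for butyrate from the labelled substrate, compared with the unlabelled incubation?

The shift follows from counting the deuteriums that survive in crotonyl-CoA. The substrate begins with six. Crotonyl-CoA has only one hydrogen position on C2 and one on C3, so each of these carbons loses a deuterium. C4 keeps both and gains a hydrogen in place of trimethylamine, giving CHD2–CD=CD–CO–SCoA. Reduction with unlabelled hydrogen then yields CHD2–CHD–CHD–COOH, with four deuteriums. The derivatizing group adds the same mass to labelled and unlabelled butyrate, so it cancels.

One thing that would not cancel is exchange at C2, which is invisible in the unlabelled incubation but strips label from the tracer. To imitate the crotonyl route, it would have to remove both C2 deuteriums from most of an otherwise M+6 product. Spontaneous exchange is very slow for a carboxylate, and still slow for a thioester at neutral pH, so 40 minutes at room temperature followed by mild derivatization should have little effect. Enzymatic exchange is more plausible, but on the stipulated route it could only reduce the shift further.

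Crotonyl-CoA could also be reversibly hydrated and oxidized to acetoacetyl-CoA, losing the C3 deuterium and permitting further exchange or scrambling through acetyl-CoA. This could add lighter species, in proportions that the stated pathway does not fix. Conversely, M+5 would require a removed deuterium to be transferred to C4 before it exchanged with water. Neither process is required by the proposed route.

The expected product is therefore M+4, about 4.025 Da above derivatized unlabelled butyrate for a singly charged ion, rather than M+6. That should be the main channel, with M+0 through M+6 all recorded to reveal additional exchange or retention, and a retention window allowing slightly earlier elution of deuterated species. Some M+0 may come from unlabelled material carried over from growth, which the buffer-only suspension will help to gauge.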